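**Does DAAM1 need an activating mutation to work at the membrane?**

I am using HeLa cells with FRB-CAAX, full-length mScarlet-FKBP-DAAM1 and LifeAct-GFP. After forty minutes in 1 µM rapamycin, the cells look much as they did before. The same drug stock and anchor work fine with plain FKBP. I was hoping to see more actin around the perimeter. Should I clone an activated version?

**Best answer:** Hold off on cloning. Your DAAM1 is probably still stuck on actin, and wild-type protein can shift actin outward once it is delivered. Supplement your 1 µM rapamycin with 500 nM latrunculin A to set it loose. When actin nodes show up and mScarlet outlines the cell, typically after 15–20 minutes, do three fast changes into warm, latrunculin-free medium with the same rapamycin concentration. Start imaging straight away, as rebuilding begins within minutes. The recipe is not widely tested, so trust those visual cues over the clock.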